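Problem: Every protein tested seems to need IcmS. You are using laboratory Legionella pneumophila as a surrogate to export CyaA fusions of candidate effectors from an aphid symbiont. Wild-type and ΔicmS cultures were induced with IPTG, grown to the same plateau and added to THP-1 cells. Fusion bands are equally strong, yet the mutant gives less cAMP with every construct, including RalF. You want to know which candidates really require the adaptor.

Cells lacking IcmS degrade the coupling protein DotL as they enter stationary phase, which lowers export even of adaptor-independent proteins such as RalF. The wild type keeps its DotL, so matching the cultures does not cancel the loss. Dot/Icm already works during exponential growth, which lets you use younger bacteria. Add IPTG in early exponential phase, allow about 2.5 hours, and collect both strains in late exponential phase, while a blot still shows equal DotL. Interpret your candidates once RalF export is similar in both strains. If it stays low, collect earlier.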